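A hasty reader would expect an antibody against the lipid 9-O-acetyl-GD3 to leave a protein blot blank. In pre-B leukaemia extracts it finds many bands. Proteins probably carry similar sugar tips, and their acetylated sugars last through electrophoresis and transfer.

The same reader would expect detergent to strip DNA from glutaraldehyde-fixed p53 protein, since the fixative reacts poorly with duplex DNA. Yet short labelled DNA travels with the protein on cold SDS gels. Whether it is bonded or trapped is unknown.

In both cases, something detectable outlasts a procedure expected to remove it.

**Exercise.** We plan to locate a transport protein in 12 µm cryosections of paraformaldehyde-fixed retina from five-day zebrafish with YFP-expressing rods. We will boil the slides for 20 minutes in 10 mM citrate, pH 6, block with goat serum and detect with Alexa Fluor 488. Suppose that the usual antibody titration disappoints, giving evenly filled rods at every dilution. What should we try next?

**Solution.** The plan trusts a harsh step to remove a signal already in the specimen. As with the sugars and the DNA, detection needs only a remnant. Here that remnant would be YFP, which shares the antibody's channel and would ignore any dilution. We could report a protein throughout the rods when they contain none.

Boiling citrate can quench GFP in these sections while leaving rod YFP bright, and YFP can withstand lithium borohydride bleaching too. The reason is unknown and laboratories report mixed results, so test this line next. Image unstained sections before and after the exact retrieval, at the staining exposure, beside a treated non-transgenic sibling. Unless the rods fall to background, leave green to YFP and detect the protein in far-red. Accept rod expression only if that signal disappears when the primary is omitted from sections of the same line.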